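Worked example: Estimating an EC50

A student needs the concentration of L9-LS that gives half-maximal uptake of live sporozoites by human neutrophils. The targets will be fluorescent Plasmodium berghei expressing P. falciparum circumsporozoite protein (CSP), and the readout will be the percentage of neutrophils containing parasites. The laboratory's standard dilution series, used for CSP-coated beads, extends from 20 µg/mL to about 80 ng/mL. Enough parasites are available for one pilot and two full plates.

An EC50 fitted to the standard series could be meaningless, because every point might lie above the true midpoint. Bead uptake is clear above 1 µg/mL and largely lost below 100 ng/mL, but L9-LS drives robust sporozoite uptake at 5 ng/mL. The top of the series adds another problem, since L9-LS kills sporozoites directly at 10 µg/mL. The range must be found on the parasites themselves.

1. Set up the live assay at 5 ng/mL. Combine 10,000 sporozoites with antibody, centrifuge at 2,500 g for 7 minutes, and shake at 37°C for 25 minutes. Add 10,000 neutrophils to the unwashed mixture, centrifuge at 2,500 g for 5 minutes, and incubate for a further 25 minutes.

2. Include a matched N297G antibody. The mutation leaves opsonization intact while abolishing antibody-driven uptake, so a clear excess over this control validates the assay.

3. For the pilot, apply this procedure to both sporozoites and beads at 0, 5, 100 and 1,000 ng/mL. Match the donor, volume and target number, and monitor viability at the higher concentrations.

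4. Interpret the pilot. If both targets respond at 5 ng/mL, handling is a likely explanation for their usual difference and should be held constant between runs. If the parasites respond only at higher doses, shift the planned series upward.

5. If the parasites respond at 5 ng/mL, use the first plate for 125, 25, 5, 1, 0.2 and 0.04 ng/mL, with 1 µg/mL as a bead-active reference. A response at 5 ng/mL does not locate the midpoint or plateau, either of which might fall above or below it.

6. Fit a four-parameter logistic curve to uptake against log concentration. Use the second plate to extend the range if either end has not leveled off, and report the EC50 only when the parasite data define both baseline and plateau.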